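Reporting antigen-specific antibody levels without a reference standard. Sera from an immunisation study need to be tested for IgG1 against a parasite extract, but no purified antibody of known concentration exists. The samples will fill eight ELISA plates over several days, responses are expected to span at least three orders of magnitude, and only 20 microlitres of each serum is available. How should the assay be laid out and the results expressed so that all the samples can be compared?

Make your own standard from pooled immune serum and report IgG1 in arbitrary units per ml.

1. Pool 2 to 3 µl from each expected responder, or use spare immune serum. Assign it 10,000 units per ml and freeze single-use aliquots.
2. Dilute 3 µl of each sample into 297 µl of diluent, keeping the rest frozen for repeats.
3. Run a pilot plate to set the range, coating at 1 to 5 µg/ml. Keep the extract batch, anti-IgG1 conjugate lot and development time constant thereafter.
4. Give every plate a duplicate ten-point, threefold standard curve, plus blanks, naive serum and independent high and low controls.
5. Test samples at 1:100, 1:1,000, 1:10,000 and 1:100,000, shifting higher if the pilot requires, with 50 µl per well. Spread groups across plates and days, keeping each animal's time points together.
6. Fit a four-parameter logistic curve per plate, interpolate readings from its steep portion, correct for dilution and average. Repeat plates whose controls drift by more than about 20%.

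Analyse log units and report geometric means, flagging samples below the quantification limit. If corrected values disagree systematically between dilutions, the samples are not parallel to the standard. In that case, run full titrations and report interpolated endpoint titres at a fixed cutoff, normalised to the pool.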